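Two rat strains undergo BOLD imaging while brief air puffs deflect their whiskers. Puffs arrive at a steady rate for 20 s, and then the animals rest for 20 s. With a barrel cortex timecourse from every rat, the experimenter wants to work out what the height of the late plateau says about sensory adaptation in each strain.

Each puff produces a positive area P followed by an undershoot of area U. Summing linearly at rate r gives plateau ≈ r(P − U), whereas onset mainly reflects P. Their ratio therefore varies with 1 − U/P, even without adaptation. Once puffing ends, the lingering undershoots reveal U's relative size.

So measure onset, plateau and post-block dip, locating windows on the pooled rat curve, and compare plateaus between dip-matched animals with similar onsets. A remaining gap makes differing adaptation more believable. This model is qualitative, so simulate your own puff timing to check it.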